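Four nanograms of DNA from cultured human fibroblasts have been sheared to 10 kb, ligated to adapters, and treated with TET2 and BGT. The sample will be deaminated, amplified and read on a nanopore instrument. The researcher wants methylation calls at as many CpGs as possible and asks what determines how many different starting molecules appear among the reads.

Only unbroken strands amplify. If denaturation causes random breaks at frequency b per base, strands of length L survive with probability exp(−bL). Long fragments therefore probably suffer most, and PCR cannot replace them.

Cooling reduces b, but the strands must still separate. Raising formamide from 20% to 67% lowers their melting temperature by roughly 47 × 0.6 ≈ 28 °C, comfortably allowing 80 °C instead of 85 °C.

So combine 6.6 µL DNA with 13.4 µL formamide, hold at 80 °C for 10 minutes, chill, and deaminate directly in 100 µL, which APOBEC tolerates. Evidence is limited, so compare duplicates under both conditions at matched depth.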